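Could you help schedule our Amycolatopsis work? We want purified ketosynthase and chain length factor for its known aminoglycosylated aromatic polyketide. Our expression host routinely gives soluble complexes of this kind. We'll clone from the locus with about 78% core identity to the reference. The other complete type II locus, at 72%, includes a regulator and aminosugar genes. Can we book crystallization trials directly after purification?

Solubility would normally threaten that timetable, but your host's record is reassuring. Further upstream, however, you are selecting one family member by a narrow similarity margin. In conserved enzymes that margin probably owes more to pedigree than to product. Your favoured locus could yield beautiful crystals of an enzyme from another pathway.

In Streptomyces, a cluster can be outscored on all its core genes and still be the producer. Results elsewhere are mixed, so for Amycolatopsis it's a possibility to test. Search now with characterized enzymes for your aminosugar. If they and a glycosyltransferase map together at the 72% locus, presume that it supplies the backbone too, and clone its pair first. Meanwhile, knock out its ketosynthase and complement the mutant. Book crystallization once you have seen the product go and return.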